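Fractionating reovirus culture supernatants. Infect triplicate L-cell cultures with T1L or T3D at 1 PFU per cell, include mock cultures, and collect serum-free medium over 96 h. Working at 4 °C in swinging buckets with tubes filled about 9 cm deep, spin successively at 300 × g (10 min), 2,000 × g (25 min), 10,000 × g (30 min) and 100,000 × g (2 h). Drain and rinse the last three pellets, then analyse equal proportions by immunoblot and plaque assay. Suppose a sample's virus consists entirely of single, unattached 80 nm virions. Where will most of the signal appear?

Your free virions will sediment a little in every spin, so the question is whether the early ones collect enough to mimic association with vesicles. Reovirus sediments at roughly 700 S in water at 20 °C, and the higher viscosity of cold medium reduces that to an effective 450 S or so. As rough estimates, a virion then travels 0.13 cm during your 2,000 × g spin and 0.8 cm during the 10,000 × g spin. From a well-mixed 9 cm column, you would collect about 1 to 2% and 5 to 10%, respectively. Virions would have to move five or six times faster for the 10,000 × g pellet to take half, which would require the clumping or attachment you have excluded. At 100,000 × g for 2 h, the equivalent travel is about 30 cm, ample to clear the tube.

You are also comparing pellets that differ in more than virus content. Loose early pellets may retain more supernatant, while the compact final pellet may resuspend less completely or form clumps that each give only one plaque. Those errors would not cancel, since both favour the early fractions. However, draining and rinsing leaves little carryover, and you would have to miss roughly nine tenths of the final pellet's virus to reverse the ranking, which is unlikely with ordinary thorough resuspension. Loading equal proportions preserves the relative yields, and strain differences in antibody recognition or particles per PFU do cancel when you compare fractions within one sample.

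You should see most of both the immunoblot signal and the infectivity in the 100,000 × g pellet, roughly 90% for either strain. Expect a minor signal at 10,000 × g and a trace at 2,000 × g, both detectable by plaque assay without any vesicle association.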